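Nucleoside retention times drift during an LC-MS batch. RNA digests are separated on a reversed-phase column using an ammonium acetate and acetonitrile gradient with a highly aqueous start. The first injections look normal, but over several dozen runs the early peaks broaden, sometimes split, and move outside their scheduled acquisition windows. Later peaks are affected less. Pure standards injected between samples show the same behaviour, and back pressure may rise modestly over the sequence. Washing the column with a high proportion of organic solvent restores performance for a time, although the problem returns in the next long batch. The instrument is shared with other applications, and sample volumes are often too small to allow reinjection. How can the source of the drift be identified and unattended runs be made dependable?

The likeliest cause is hydrophobic material accumulating on the column, such as digestion enzymes or residues from other users. Affected standards, rising pressure and recovery after washing all fit.

Pass digests through rinsed 10 kDa filters, checking recovery of hydrophobic nucleosides, and use a dedicated column with a guard. Flush shared lines beforehand and prepare fresh buffer. End each gradient with three minutes at 80% acetonitrile, then at least ten column volumes of equilibration.

To confirm, run a long sequence of standards on a washed column. Stability implicates the digests. Continued drift suggests system contamination, inadequate equilibration or dewetting. Abrupt retention loss after stopping flow indicates dewetting, which calls for an aqueous-compatible C18.

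For unattended runs, widen acquisition windows and inject a standard every ten samples, with failure stopping the queue.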